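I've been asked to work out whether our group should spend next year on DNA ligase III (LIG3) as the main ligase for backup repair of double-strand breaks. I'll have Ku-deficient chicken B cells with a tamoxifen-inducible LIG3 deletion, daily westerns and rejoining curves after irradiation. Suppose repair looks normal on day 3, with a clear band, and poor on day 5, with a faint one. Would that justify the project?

The recommendation depends on which day I count as depleted. In chicken DT40 cells, extract ligation activity collapses by days 2 to 3 after LIG3 deletion, while the band is just starting to fade. Apoptosis sets in around day 4. So I can't explain away normal day 3 repair by pointing to the band, and a day 5 defect would be confounded by death.

I need to date depletion by activity.

First, I'll induce with 4-hydroxytamoxifen, keep an untreated flask and score apoptosis. On days 0, 2 and 3, I'll freeze-thaw at least 30 million cells three times in three packed-cell volumes of hypotonic buffer, then bring them to 500 mM KCl for 30 minutes at 4°C. I'll spin for 40 minutes at 14,000 rpm, dialyze the supernatant overnight into buffer with 400 mM KCl and 10% glycerol, and clear it.

Next, 0.5–2 µg extract gets an hour at 25°C with 50 ng linearized plasmid in 20 µl of 20 mM HEPES-KOH pH 7.5, 10 mM MgCl2, 80 mM KCl, 1 mM ATP and 1 mM DTT. I'll stop with SDS, EDTA and protease for 30 minutes at 37°C, then run and stain a 0.7% agarose gel. Depleted extract should stay inactive at 5 µg and recover with 5 ng purified LIG3β.

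Results vary between labs, so I'll blot those same extracts, including day 0 dilutions in both assays. I expect restorable activity loss that outruns the band.

Inactive extract doesn't prove that the cells lack all LIG3, and it says nothing about repair by other ligases. I'll confirm the repair result in null cells sustained by another mitochondrially targeted ligase, remembering that it may contribute too.

I'll base the decision on curves from days 3 to 3.5. If those and the nulls show normal rejoining, I'll advise against the project.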